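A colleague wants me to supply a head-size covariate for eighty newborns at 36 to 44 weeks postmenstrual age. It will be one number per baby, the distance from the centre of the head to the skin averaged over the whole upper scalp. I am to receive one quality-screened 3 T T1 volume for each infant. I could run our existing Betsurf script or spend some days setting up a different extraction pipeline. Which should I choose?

Most people would start by running the existing fitter, and I can see no reason to do otherwise.

There are two circumstances in which I would hesitate with newborns. One is giving Betsurf a T2 along with the T1, which can worsen the scalp relative to T1 tracings, mostly in patches that the mean understates. I will have only T1, so that cannot happen. The other is needing the surface to be right at particular points, as for electrode positions. Then I would threshold the T1 automatically, because its worst errors can be far smaller than the fitter's.

My colleague's number is averaged over the whole upper scalp, so average accuracy is what counts, and a small stray patch will contribute little. T1-only fitting is sound by that standard. Thresholding gives about the same mean error, or marginally more, so the days spent switching would buy nothing that this covariate needs.

I'll run the existing script on the T1 volumes, look through the overlays for outright failures as I always do, and send over the eighty averages.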